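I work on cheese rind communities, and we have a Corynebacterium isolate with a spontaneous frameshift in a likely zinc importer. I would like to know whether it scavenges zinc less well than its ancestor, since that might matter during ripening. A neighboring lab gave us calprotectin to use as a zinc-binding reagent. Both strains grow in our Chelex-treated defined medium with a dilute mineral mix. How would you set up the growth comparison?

Replace the mineral mix with individual salts, so that your main comparison contains 25 µM manganese and no added zinc. Your reagent binds both metals. With a dilute mix, the ancestor may run out of manganese and look just as feeble as the variant.

Begin with a pilot for manganese tolerance, dosing and timing. Reports from different labs disagree, and a rind organism may behave differently or need longer than the usual 10–12 hours.

Restore 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, then mix the medium 4:1 with protein in buffer containing 3 mM CaCl₂. Titrate up to 400 µg/mL, keeping final manganese at 25 µM, of which the protein can capture about 17 µM. Add companion series with no manganese or zinc, with 25 µM zinc, and with both.

Score growth as a fraction of each strain's matching calprotectin-free control. Poorer scavenging should show as a deficit with manganese alone that closes with zinc. Before blaming the frameshift, restore the intact gene and repeat the comparison with TPEN in rich broth.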